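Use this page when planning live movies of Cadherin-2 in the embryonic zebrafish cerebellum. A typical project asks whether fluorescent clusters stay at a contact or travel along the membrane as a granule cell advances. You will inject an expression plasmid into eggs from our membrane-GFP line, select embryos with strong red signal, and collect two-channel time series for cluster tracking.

1. **Delete EC2–EC4 and replace the cytoplasmic tail with mCherry, preserving the rest.** This choice matters most, because bright cells carrying this version migrate with those around them. Always make both changes, as neither has been shown to do the job alone.

2. **Do not substitute a simpler fusion.** Ectodomain-deleted Cadherin-2 that retains its tail is a dominant negative and excludes strong expressers from chains. There is also weak evidence of arrest with tagged full-length protein. Overexpression of either from mRNA causes severe hindbrain deformity.

3. **Express mosaically and heat-shock around migration onset.** Mosaicism provides control cells in the same tissue. Do not assume that tolerance extends to constitutive promoters, other cadherins or other cell types.

4. **Film bright cells beside non-expressing neighbors.** Use the expression level needed for cluster tracking, because dim cells cannot vouch for bright ones. Prepare dominant-negative siblings to show that your scoring detects disruption.

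5. **Score departure, chain formation and direction.** Shape and speed can mislead, since cells that lose Cadherin-2 at this stage remain elongated and move at the usual pace while roaming singly.

6. **Respond to stalling or straying before going further.** If you used another design, try the double deletion. If you already use it, try less expression. Repeat steps 4 and 5 to learn whether the change helped.

7. **Check association with differently tagged full-length cadherin.** Normal migration does not tell you what the signal marks. Confirm co-immunoprecipitation, which occurs in cultured-cell extracts, and colocalization in embryos, for which support is limited. Use the membrane label to identify surface clusters.

8. **Keep claims within the reporter's reach.** Pairing with endogenous cadherin and fidelity to its distribution are both unproven. For quantitative native localization, first try an endogenous tag. The reporter cannot reveal tail-dependent regulation and reportedly does not rescue mutants, so never use it as a functional replacement.

9. **Start tracking clusters once bright cells have migrated like their neighbors.** Only then do the movies describe cells making the normal journey.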